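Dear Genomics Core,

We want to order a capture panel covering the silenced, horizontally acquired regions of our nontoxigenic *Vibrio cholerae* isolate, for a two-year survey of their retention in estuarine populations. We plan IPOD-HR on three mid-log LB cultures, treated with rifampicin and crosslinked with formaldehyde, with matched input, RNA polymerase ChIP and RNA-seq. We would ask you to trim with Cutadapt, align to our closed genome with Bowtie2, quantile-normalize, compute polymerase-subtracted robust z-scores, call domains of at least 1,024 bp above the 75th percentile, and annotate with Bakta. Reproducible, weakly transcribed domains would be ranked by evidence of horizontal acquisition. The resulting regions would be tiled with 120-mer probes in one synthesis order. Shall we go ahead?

Because the probes will be made once, any region missed during discovery stays invisible for two years, so omissions matter most. Rifampicin and polymerase subtraction should limit confusion with transcription complexes, matched input handles copy number differences across the two chromosomes, and your closed genome preserves isolate-specific islands. Growth in LB defines silencing under only one condition, but that is a reasonable working definition.

The harder question is whether silenced DNA will score positively. IPOD-HR recovers crosslinked complexes from the phenol-chloroform interphase, so its signal depends on how the bound protein partitions as well as how much is bound. Your targets are probably coated mainly by H-NS. The *V. cholerae* protein differs substantially in sequence from its *E. coli* counterpart, and its complexes need not partition the same way. If they are poorly recovered, densely occupied islands could appear flat or as broad troughs. Any nonspecific recovery of those regions in the polymerase ChIP would push their subtracted scores lower still.

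Calling only domains above the 75th percentile would then discard the regions you most want while still producing a plausible list. All three cultures would share the bias, and neither RNA-seq filtering nor ranking by horizontal acquisition could rescue regions that were never called.

I would hold the synthesis order for one check. Identify AT-rich, weakly transcribed, apparently acquired regions from the genome and RNA-seq independently of the domain calls, and inspect their signed scores before and after polymerase subtraction. If they are consistently called, proceed. If they are flat or depleted, design the panel from that independent list, using occupancy only as supporting evidence. I cannot be sure how your isolate's complexes will partition, but I think the risk of systematic omission is substantial, and checking requires no extra samples.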